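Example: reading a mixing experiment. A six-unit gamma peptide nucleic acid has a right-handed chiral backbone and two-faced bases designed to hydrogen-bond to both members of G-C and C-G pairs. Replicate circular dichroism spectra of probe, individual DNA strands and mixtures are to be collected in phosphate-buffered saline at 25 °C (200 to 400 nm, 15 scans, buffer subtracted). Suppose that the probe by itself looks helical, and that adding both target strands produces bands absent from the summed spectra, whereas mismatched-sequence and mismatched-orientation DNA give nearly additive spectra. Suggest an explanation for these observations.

A probe molecule in buffer is already biased by its gamma stereocentres towards a right-handed, stacked conformation, so it can look helical without a partner. While waiting to be mixed, it also meets other probes, and its G-like and C-like faces could pair with theirs. Some of the probe-only signal might therefore come from self-association, and that spectrum alone cannot establish a single-stranded helix. To spoil the mixing experiment, however, self-pairing would have to keep the probe from the DNA throughout the measurement. The new bands with matched DNA argue against that, and simple dispersal of probe clusters would not explain the dependence on sequence and orientation.

After mixing, each DNA strand can also meet its own complement, and ordinary duplex formation would depart from a sum of single-strand spectra. Yet control strands that pair with each other, particularly those in the reversed orientation, have the same opportunity and give nearly additive spectra. This makes duplex formation alone an unlikely source of distinct new bands, and a spectrum of the two target strands without probe would confirm the point.

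The likeliest explanation is that the probe is preorganised into a right-handed helix and binds the matched strands selectively, with each face hydrogen-bonding to one strand. The resulting stacking geometry changes the coupling between bases and produces the new bands. With the wrong sequence or orientation, too few contacts form to hold a six-unit complex together at 25 °C, so the components retain their own spectra. The data support sequence- and orientation-selective binding, consistent with the designed three-stranded complex, although they do not establish its stoichiometry or detailed structure.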